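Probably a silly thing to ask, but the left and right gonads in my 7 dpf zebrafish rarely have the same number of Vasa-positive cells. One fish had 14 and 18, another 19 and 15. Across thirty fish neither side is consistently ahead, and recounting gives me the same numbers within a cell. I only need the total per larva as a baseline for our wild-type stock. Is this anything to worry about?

No, that's nothing to worry about. Germ cells migrate to the two sides independently and then divide without any requirement to stay matched, so splits like 14 and 18 are ordinary. Your recounts agree and neither side is consistently ahead, which is just what you'd expect from random variation.

Add left and right for each larva and report the mean, standard deviation and individual totals. Expect a fair spread between fish, too. If your thirty came from one clutch, add two or three more clutches and note body length, since both parentage and growth can shift the baseline.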